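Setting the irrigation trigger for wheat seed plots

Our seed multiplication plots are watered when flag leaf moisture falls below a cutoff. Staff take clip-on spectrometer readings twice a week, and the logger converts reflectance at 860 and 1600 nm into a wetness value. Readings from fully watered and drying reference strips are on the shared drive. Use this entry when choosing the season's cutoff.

1. Read reference leaves from above and below. Undersides give higher 860 nm and lower 1600 nm reflectance, so they seem wetter and could delay watering.
2. Run a paired test within each strip. Treat consistent differences as bias, probably from tissue structure or composition, since the strongest water bands point the other way.
3. If sides disagree, set and apply the cutoff on one side only, so readings stay comparable.
4. Alternatively, use water thickness fitted by the PROSPECT model. It appears unaffected by side, but evidence is sparse, so repeat step 2 on it.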